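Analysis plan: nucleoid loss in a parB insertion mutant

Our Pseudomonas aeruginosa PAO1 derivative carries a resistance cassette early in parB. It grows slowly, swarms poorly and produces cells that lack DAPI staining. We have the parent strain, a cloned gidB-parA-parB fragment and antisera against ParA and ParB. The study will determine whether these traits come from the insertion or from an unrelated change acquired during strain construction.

The primary test of causation will be restoration of the native locus. We will integrate the fragment on a sacB vector, select the second crossover on sucrose, and confirm by PCR and sequencing that the vector, duplication and cassette are gone.

The integrant will not decide the question. It can remain defective in segregation and motility even when ParA and ParB levels look normal. This observation rests on one allele in one background, and dosage imbalance is only the likely explanation, so we will record our integrant's behavior too.

Parent, mutant, integrant and revertant will be sampled in the same medium and growth phase. We will count about 1,000 cells to detect the defect and at least 5,000 to support full rescue. Zero anucleate cells among N will be reported as a 95% upper bound of about 3/N. Swimming and swarming will be scored separately from growth.

Recovery of the revertant will map the defects to the replaced region, without excluding effects on ParA or neighboring genes. Persistent defects in a verified revertant will prompt a search for secondary mutations.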